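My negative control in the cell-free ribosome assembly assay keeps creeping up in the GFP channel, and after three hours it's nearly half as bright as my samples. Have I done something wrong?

Probably not. Assuming your negative lacks only the rRNA or its template, a steady rise usually means that native ribosomes have come along in the extract, ribosomal proteins or 50S.

Rerun it beside one well without GFP template and another with chloramphenicol, around 100 µg/mL. If both stay flat, the background is real translation. Test the extract or translation mix alone with reporter, then add components back to find the source. Respin extract and take only the upper supernatant, re-extract proteins with acetic acid, or put 50S through another sucrose gradient. If you rely on an orthogonal reporter in PURE, test it against native ribosomes too. Leak varies between labs, and even a little can rival a weak assembly signal.

If both wells rise too, suspect autofluorescence or evaporation, so seal the plate and subtract the no-template trace. If only your negative rises and the components test clean, replace any stocks that could have picked up rRNA template.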